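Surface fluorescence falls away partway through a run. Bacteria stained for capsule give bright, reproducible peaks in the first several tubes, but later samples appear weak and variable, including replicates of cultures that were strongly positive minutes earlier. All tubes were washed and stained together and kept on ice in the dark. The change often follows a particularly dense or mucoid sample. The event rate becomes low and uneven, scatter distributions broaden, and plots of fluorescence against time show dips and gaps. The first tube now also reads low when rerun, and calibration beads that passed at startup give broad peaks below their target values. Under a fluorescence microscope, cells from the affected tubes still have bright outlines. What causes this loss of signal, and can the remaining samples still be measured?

This is almost certainly a partial clog in the sample probe or flow cell, caused by clumps or mucoid material. It disturbs the stream so cells miss the centre of the laser. The failing beads and bright cells under the microscope show that the fault is instrumental, so the remaining samples should be measurable.

Keep them cold and dark while you clear it:

- Run 10% household bleach or the approved cleaner on high for 5 to 10 minutes, then water for as long.
- Backflush or prime, check the sheath level, and purge the sheath filter, since trapped air causes similar symptoms.
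- Confirm that beads meet their startup intensities and CVs, then check that the first tube reads as it originally did.

If the beads still fail, soak the flow cell with the manufacturer's recommended detergent, or have the probe cleaned or replaced. For an overnight delay, fix samples and controls together in 1 to 2% formaldehyde for 20 minutes, wash and refrigerate.

Before resuming, dilute to about a million cells per mL and pass through a 35 µm strainer. Run mucoid samples last, with water between them, and watch fluorescence against time. Reacquire everything since the last stable tube.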